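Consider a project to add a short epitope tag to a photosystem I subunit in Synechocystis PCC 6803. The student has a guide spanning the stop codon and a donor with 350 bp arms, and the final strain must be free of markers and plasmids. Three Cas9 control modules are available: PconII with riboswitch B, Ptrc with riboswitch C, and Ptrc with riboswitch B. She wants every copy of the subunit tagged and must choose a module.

The third module is the right starting point, provided it includes the Ptrc 5′ UTR and the constant region ahead of the switch. PconII looks safer because stray Cas9 kills cells, but it is likely to leave many of the roughly twenty gene copies untagged. Riboswitch C offers little induced output while still leaking. Ptrc with B supplies both a quiet uninduced state and sufficient cutting.

The student adds PnrsB driving LVA-tagged MazF to the plasmid and selects transformants without theophylline. She adjusts three fresh colonies separately to OD730 0.2 and plates fivefold dilutions with and without 0.25 mM inducer. After 10–14 days, she checks green colonies for loss of the untagged allele. She then cures them on nickel, expecting roughly half to lose the plasmid.

These recommendations rest on limited evidence, so she also runs a control without Cas9 expression. Far fewer transformants than the control would suggest leak. Since the stop codon fixes her guide's position, she would then try an LVA tag on Cas9.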